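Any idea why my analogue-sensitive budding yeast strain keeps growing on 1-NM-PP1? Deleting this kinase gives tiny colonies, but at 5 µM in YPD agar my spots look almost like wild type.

Most likely too little inhibitor is reaching the kinase, since yeast pump it out and it often works less well in YPD. Spot tenfold dilutions on synthetic complete plates with 0, 5, 10 and 25 µM, adding drug once the agar cools to about 55 °C. Include wild type, the deletion and ideally a known sensitive strain to test your stock. Compare single colony sizes, because dense spots hide slow growth.

Your allele may instead prefer another analogue, so try 1-NA-PP1 and 3-MB-PP1 on filter discs on a lawn. Meanwhile, sequence the locus and check that no wild-type copy remains.

If growth persists, delete PDR5 to reduce efflux and check a substrate's phosphorylation. If that disappears while cells grow happily, the deletion phenotype may reflect a noncatalytic role.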